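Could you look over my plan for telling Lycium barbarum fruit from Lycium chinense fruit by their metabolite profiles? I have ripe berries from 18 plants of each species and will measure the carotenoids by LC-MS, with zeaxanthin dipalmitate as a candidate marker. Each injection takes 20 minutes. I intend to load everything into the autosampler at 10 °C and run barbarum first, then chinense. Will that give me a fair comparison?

Your second species will spend six hours or more at 10 °C before it is injected. At that temperature, goji extracts lose about a tenth of their zeaxanthin dipalmitate signal each hour, so the wait alone could hand you a convincing species marker. The ester probably crystallizes slowly in the cold. Shuffling the queue would spread the error across both species while leaving the amounts too low.

Set the autosampler to 20 °C, where this signal is stable. That matters more than any other change.

For preparation, a workable approach is to dissolve the dried extract from 50 mg of fresh fruit in 300 µL of methyl tert-butyl ether and 600 µL of ethanol. Inject a tenfold dilution in the same mixture too, because abundant carotenoids can saturate the detector. You can guard against degradation with amber vials and butylated hydroxytoluene in the extraction solvents, at 0.2% w/v in the initial ethanol:hexane and 0.1% in subsequent hexane.

These conditions give you about a day of acceptable stability. With dilutions and blanks your queue will exceed that, so prepare two batches, each containing both species, and run both at 20 °C.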